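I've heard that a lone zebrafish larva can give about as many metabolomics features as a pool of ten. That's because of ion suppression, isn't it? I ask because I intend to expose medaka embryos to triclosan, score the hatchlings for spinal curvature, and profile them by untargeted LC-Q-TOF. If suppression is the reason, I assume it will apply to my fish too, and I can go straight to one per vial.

The counts can match in 120-hour zebrafish, but nobody knows why. Suppression might offset the extra tissue, or filtering might conceal real differences. Results also vary between labs, and equal coverage isn't established for medaka.

From one spawning, run about five single hatchlings and five pools of ten, with blanks, repeat injections and dilutions of both. Compare passing features, precision and the metabolites you need. If singles measure those well, use one scored hatchling per replicate, which keeps curved and straight fish from being averaged. Otherwise, use the smallest adequate pool, grouped by curvature.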